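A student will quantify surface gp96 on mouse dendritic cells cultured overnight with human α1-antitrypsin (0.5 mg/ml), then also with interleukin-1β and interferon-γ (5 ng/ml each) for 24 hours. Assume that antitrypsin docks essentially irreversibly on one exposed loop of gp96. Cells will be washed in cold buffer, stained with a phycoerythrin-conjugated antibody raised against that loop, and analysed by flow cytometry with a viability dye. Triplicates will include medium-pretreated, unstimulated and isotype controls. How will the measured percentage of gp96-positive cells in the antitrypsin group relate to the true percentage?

Let's draw gp96 on the membrane with its exposed loop. Antitrypsin docks there, and our antibody needs that same loop. A bound protein of about 52 kDa will very probably obstruct it, and because docking is essentially irreversible, cold washing will not uncover the site. We are therefore staining unoccupied gp96.

Could enough remain free to make this negligible? At 0.5 mg/ml, antitrypsin is roughly 10 μM, a vast excess over surface gp96, and it has all night to bind. The cytokines may bring fresh gp96 to the surface, but any antitrypsin still in the medium will cover that too. If we removed it before stimulation, new gp96 could stain, although the occupied pool would stay hidden. The percentage would survive only if nearly every positive cell retained enough free sites to clear our gate, which is unlikely with continued exposure. None of our listed controls reveals this masking.

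We should expect the measured percentage to underestimate the true one, possibly falling near background and mimicking suppression of surface gp96. To measure it properly, we need an antibody against a separate epitope, shown not to compete with antitrypsin. We can confirm masking by adding antitrypsin to stimulated control cells on ice just before washing and staining.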